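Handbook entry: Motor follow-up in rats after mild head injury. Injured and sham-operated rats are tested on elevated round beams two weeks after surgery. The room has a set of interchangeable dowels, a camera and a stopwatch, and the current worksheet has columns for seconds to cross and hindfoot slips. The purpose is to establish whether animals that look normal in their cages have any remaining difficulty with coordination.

The worksheet has no column for how the rat got across. Mildly impaired mice can sometimes crawl a beam at about normal walking speed, and a rat doing likewise would be entered as recovered. Step 3 matters most.

1. Pilot about four diameters with shams, sized for rats and ranging from easy to difficult. A deficit may show only at intermediate sizes or only at the smallest.

2. Give two training days, then record three trials per dowel, working from thick to thin. Frame the belly and hindlimbs, since scoring depends on them.

3. Have a blinded observer label every trial using rules written in advance. Walking means stepping on top with the belly raised. Crawling means dragging the belly or gripping the sides. Failing means falling, jumping or needing rescue. These labels capture what the stopwatch misses.

4. Calculate walking success as walked trials divided by attempted trials. Include failures, because removing them flatters impaired animals.

5. Count the rats that walked at least two of three trials, since trials from one rat are not independent. Compare groups by Fisher's exact test per diameter, dividing 0.05 by the number of diameters to allow for multiple tests.

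6. Tabulate times and hindfoot slips over a fixed central length, separately for each style. Gripping may reduce opportunities to slip, while a table of walks alone can omit the worst cases.

7. Check weight and hanging strength, because heavy or weak rats may also crawl. Seek independent confirmation from step length, interlimb coordination and timing on a horizontal ladder.

8. Compare crawl times with walk times on the same dowel. The evidence for masking comes from one mouse line and laboratories disagree, so it needs checking in our rats.

Record no detected impairment only if the groups resemble each other in style, failures, slips and times on demanding dowels.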